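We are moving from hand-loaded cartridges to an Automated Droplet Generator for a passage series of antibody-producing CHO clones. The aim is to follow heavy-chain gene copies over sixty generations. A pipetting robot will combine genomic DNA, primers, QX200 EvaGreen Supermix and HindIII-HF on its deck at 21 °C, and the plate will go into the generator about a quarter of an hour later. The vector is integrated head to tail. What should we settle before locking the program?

Settle whether the DNA is actually cut by the time the first well is partitioned. HindIII-HF can leave genomic DNA largely intact in that mix at deck temperature, whichever generator you use. A head-to-tail array then travels as one molecule, and it could lose copies over the passages with little change in your readout.

First confirm that HindIII cuts between vector copies and outside the target and reference amplicons. Have the robot build duplicate 22 µL wells containing 1× supermix, 5.5 U of enzyme and about 140 ng of DNA. Keep one on the deck for 15 minutes while the other sits at 37 °C. Load them on a gel with undigested DNA and a digest made in the enzyme's own buffer. You want a smear like that last lane.

I expect you will need to program a 15-minute hold at 37 °C before the generator, but the supporting evidence is sparse, so follow your gel. If both wells fail, digest off the deck and dilute into the mix. Before locking anything, verify that the hold does not raise blank counts and that one clone gives the same copy number when predigested.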